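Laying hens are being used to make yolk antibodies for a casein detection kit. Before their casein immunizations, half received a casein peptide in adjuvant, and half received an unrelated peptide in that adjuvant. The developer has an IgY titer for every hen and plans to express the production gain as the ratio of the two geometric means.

Suppose adjuvant-only priming yields titer B. The casein peptide multiplies it by p and the unrelated peptide by q, making the observed ratio pB/qB = p/q.

This equals the gain only when q = 1. Yet a peptide with no homology and no detectable response after priming can have q near one third, tripling the ratio. That possibility rests on limited mouse evidence, so check it in hens.

Repeat with an adjuvant-only flock alongside, immunized identically, to measure B. Divide each peptide group's geometric mean by B. Credit a gain only when confidence intervals put both p and p/q above one.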